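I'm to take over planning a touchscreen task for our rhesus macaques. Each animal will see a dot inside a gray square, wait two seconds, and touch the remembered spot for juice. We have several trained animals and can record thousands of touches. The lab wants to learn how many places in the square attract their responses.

Presetting four attracting points can't uncover a fifth. In humans briefly recalling dots on gray shapes, responses passed between people cluster toward edges and vertices, outnumbering the classic points. That isn't established for macaques, so I'll check. I'll run chains, making each touch another trial's dot until the distribution settles, then smooth the endpoints. Using equally many independent responses on the same square, I'll also fit points. Do fresh single-trial errors better follow the fit's directions or rising density? I'll choose by that comparison, giving viewing time and smoothing with any count.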